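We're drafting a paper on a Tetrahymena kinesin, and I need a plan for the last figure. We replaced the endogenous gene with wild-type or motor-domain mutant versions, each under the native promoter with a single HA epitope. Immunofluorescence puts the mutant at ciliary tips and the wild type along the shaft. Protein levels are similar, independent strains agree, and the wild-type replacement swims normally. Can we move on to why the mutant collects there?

Yes, go on to mechanism. Accumulation confined to a mutant deserves a second tag when it is seen with a fluorescent protein, particularly after overproduction, because crowding may let that protein stick to itself. Your strains carry only a short HA peptide at native expression. There is no fluorescent domain to self-associate, so rebuilding them is unnecessary.

For the figure, first show base-to-tip profiles aligned using a tubulin counterstain. Report each strain's mean tip signal divided by its mean shaft signal, after removing background from both, and treat strains as your replicates. Record ciliary length too, and compare cilia at similar growth stages, since assembling tips can differ from mature ones.

Next, label an intraflagellar transport subunit in another channel. If it piles up alongside the mutant, look for a broader problem with turnaround or retrieval. If its distribution is unchanged, favor a defect in the kinesin's own delivery, release or return. Fixed images cannot distinguish those rates, so present the redistribution as your finding and the affected step as a hypothesis.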